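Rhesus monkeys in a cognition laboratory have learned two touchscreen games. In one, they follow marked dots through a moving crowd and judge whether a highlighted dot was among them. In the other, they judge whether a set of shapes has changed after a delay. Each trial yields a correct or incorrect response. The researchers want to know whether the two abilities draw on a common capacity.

The usual approach inserts tracking into the memory delay, which treats the tasks unequally. Memory must outlast an entire task that the subject may favour.

To see the consequence, define each cost as C = logit(single accuracy) − logit(dual accuracy), with logit(p) = ln[p/(1−p)]. As a simple illustration, let sharing create a total cost D, of which tracking bears a fraction w:

C(tracking) = wD

C(memory) = (1−w)D

If nesting drives w towards zero, tracking looks independent however large D is. Calibration removes spare capacity, and reporting tracking first removes response interference, but neither controls w.

The design must therefore give neither task a privileged position. Present shapes and target cues together, run retention and motion together, and display both probes together. Only then signal one randomly selected judgement. Compare against single-task blocks with identical displays, calibrated for each animal to settle near 75% correct.

Two positive costs indicate interference, possibly during encoding. Support for this design is limited and comes from humans, so check each monkey's costs separately.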